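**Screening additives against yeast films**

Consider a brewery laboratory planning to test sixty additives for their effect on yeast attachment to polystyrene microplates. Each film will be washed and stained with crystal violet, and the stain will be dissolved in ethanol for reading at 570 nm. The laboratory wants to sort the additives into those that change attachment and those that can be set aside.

Such sorting assumes that ethanol recovers a similar share of dye under every treatment. Ethanol is often adequate, but robust Pseudomonas biofilms on glass retain extra dye when grown with low-molecular-weight DNA, while giving ethanol readings close to controls. For yeast on polystyrene, assume neither complete recovery nor bias. Replicate wells cannot decide the matter, because undissolved dye goes unmeasured in all of them.

Keep the plates after reading the ethanol. Drain a few control wells and a few wells for each additive, elute them with 10% v/v acetic acid for 1 hour, and read at 570 nm. Include wells that look colorless, since appearance does not prove full recovery. For each group, divide the blank-corrected acid reading by the blank-corrected ethanol reading.

Negligible acid readings, or the same ratio in each group, mean that the ethanol comparison stands and can be used to sort the additives. With any other result, elute the whole screen with acid, compare groups separately within each solvent, and set aside only additives that match the controls in both.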